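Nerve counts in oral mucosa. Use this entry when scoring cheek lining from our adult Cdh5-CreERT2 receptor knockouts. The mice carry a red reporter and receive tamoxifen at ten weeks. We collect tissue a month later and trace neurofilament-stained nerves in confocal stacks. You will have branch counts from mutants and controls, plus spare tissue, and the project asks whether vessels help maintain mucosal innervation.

1. Inspect large bundles in single planes after CD31 staining. Red, CD31-negative sleeves around axons suggest perineurium. In dorsal skin, these cells express VE-cadherin and recombine with this driver. That may not carry over to adult mucosa, so check under our regimen.

2. Sort fresh cells on the reporter, since CD31 selection loses perineurium. Test receptor expression and loss in cells with Krt19, Slc2a1, Itgb4 and Perp but no Pecam1. The concern recedes if labeled non-endothelial cells never express the receptor or retain it.

3. Otherwise, use a driver that separates the candidates. This matters most, because limited evidence from skin indicates that perineurial receptor loss can alter branching, and Cre controls cannot locate the effect. Try Krt19-CreERT after confirming that it labels mucosal sheaths and spares vessels, and check for epithelial effects.

4. Compare branch points per labeled nerve with reporter-bearing controls. Deletion may be sparse, so a negative result settles little.

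5. Report a requirement in "Cdh5-expressing cells" meanwhile. Crediting vessels takes a driver shown to spare perineurium.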